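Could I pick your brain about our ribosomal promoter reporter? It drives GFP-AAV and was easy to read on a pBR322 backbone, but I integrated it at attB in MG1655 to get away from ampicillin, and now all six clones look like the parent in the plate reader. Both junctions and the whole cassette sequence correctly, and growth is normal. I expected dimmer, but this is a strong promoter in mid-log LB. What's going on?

The likeliest cause is the AAV tag. Integration cut the gene dosage roughly tenfold or more, and at single copy proteases can probably clear most of the GFP before it matures, even from a strong promoter. LB autofluorescence buries what's left.

1. Pellet mid-log cells, resuspend in PBS at a fifth of the volume and read immediately, since degradation continues. Include the parent and plasmid strains at matched OD. Microscopy or flow cytometry is more sensitive still.
2. If clones now beat the parent, use M9 glucose with 0.2% casamino acids, black plates and about 485/515 nm, with gain set without the plasmid strain.
3. If the signal remains marginal, switch to the slower ASV tag, strengthen the RBS or remove the tag. Tag behavior varies between constructs, so build ASV and untagged versions at attB and compare brightness and decay after blocking translation. With stable GFP, calculate promoter activity as the fluorescence slope divided by OD.

If you need fast decay and more signal, try a kanamycin-resistant pSC101 backbone.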